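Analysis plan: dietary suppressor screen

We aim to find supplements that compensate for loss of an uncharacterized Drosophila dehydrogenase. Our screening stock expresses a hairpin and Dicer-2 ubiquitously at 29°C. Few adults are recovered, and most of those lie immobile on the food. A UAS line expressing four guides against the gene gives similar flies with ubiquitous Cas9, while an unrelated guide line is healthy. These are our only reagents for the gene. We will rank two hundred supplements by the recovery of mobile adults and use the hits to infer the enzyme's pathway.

The screen rests on generic sickness under strongly boosted RNAi, and nobody has examined a null. Those conditions can harm flies even when the target is dispensable. Somatic CRISPR can cause similar sickness for a separate reason, and a healthy unrelated guide says nothing about these particular guides. The hits might therefore merely relieve reagent toxicity. Screening will wait for the following steps.

1. We will compare knockdown at 25°C, at 29°C, and at 29°C with Dicer-2, alongside hairpins against dispensable genes. Sickness confined to the last condition, or shared across targets, will be distrusted.

2. The decisive step is making germline nulls. We will cross the guide line to nos-GAL4 with UAS-Cas9, screen progeny from a few dozen founders, and sequence two independent frameshifting deletions of essential coding sequence. We will check whether the target lies inside another gene.

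3. We will score trans-heterozygotes at 29°C, inverting vials before eclosion so that immobile adults are counted. Genotype counts will be compared with Mendelian expectations and control crosses.

4. If nulls share the defect, we will seek rescue and screen using the nulls.

5. If nulls are normal, we will run each reagent in null and wild-type backgrounds. Let a and b be the counts of reagent-expressing adults and their siblings in the null background, and c and d those in wild type. Then OR = (a/b)/(c/d), with 95% limits of exp[ln OR ± 1.96 × √(1/a + 1/b + 1/c + 1/d)]. We will also score mobility.

Protection of nulls, with an interval above 1, fits genetic compensation. Sickness that persists without a functional target is an artifact and disqualifies that reagent from the screen. A wide interval calls for more flies, and each result applies only to the reagent tested.

Until nulls or a convincing rescue confirm a requirement, we will draw no conclusions about the pathway.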